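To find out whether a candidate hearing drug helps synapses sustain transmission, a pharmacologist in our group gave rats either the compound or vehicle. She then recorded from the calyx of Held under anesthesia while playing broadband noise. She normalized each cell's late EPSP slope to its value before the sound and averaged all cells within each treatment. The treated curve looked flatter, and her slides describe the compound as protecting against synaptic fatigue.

That interpretation depends on how fast the cells were firing before the noise. Spontaneous spikes use vesicles too. If the compound raises resting activity, the baseline may already be depressed, and normalizing to it will flatten the curve without any protection.

Go back to the silent stretches and count spikes for every cell. Plot the late-to-baseline ratio against that rate, marking the treatments separately. Then compare drug with vehicle below and above about 20 Hz, checking that spontaneous and sound-driven rates are similar within each band. Give most weight to the quiet cells, which have the most depression left to show. If both treatments lie along one curve, altered firing could explain the result. If treated quiet cells depress less at matched rates, a synaptic action becomes credible.

The 20 Hz boundary is borrowed from sparse mouse data, and the mechanism is inferred. Use the vehicle plot to check it in rats. Should quiet cells prove scarce, pilot another strain or anesthetic before dosing more animals.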